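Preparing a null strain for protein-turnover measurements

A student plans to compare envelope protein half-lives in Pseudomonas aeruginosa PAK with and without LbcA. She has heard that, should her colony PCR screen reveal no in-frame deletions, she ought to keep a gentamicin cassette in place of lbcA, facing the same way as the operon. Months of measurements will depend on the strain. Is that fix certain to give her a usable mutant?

No, but it is the right first choice, and she should expect a viable strain. In PAK, pEX18Ap exchange produces the co-oriented aacC1 replacement of lbcA. It does not produce the reversed replacement or the in-frame deletion. Because that contrast reflects laboratory experience and was not quantified, it supplies no success rate.

Viability also does not establish normal expression of the essential downstream genes, lolB and ipk. The cassette's promoter may sustain them, or the marker may simply make a rare mutant easier to find. The design is reasonable either way.

She should build both alleles with flanks of about 0.5 kb, resolve the integrants in parallel on gentamicin-free LB agar containing 10% sucrose, and test about 50 segregants of each by PCR, confirming vector-marker loss. An in-frame mutant, if one appears, is the one to use once downstream expression is checked.

Her schedule should assume the retained cassette. She should measure half-lives in the parent, the replacement, and the replacement carrying lbcA alone, and assign to LbcA the changes that the added gene reverses.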